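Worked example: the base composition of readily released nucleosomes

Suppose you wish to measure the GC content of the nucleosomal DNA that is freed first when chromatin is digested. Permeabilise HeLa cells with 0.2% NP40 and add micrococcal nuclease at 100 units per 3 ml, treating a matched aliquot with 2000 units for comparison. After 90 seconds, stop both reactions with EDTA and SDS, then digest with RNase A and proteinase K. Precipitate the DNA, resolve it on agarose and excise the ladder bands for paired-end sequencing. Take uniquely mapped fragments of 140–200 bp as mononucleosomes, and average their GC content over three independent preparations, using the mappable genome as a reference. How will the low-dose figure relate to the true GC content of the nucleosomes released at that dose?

A fragment of 140–200 bp appears when the nuclease has cut the linkers on both sides of a nucleosome, so the size window selects the particles that have been freed. Longer, partly digested chromatin is left out.

Micrococcal nuclease prefers AT-rich DNA, which might seem to bias the measurement. That preference does help to decide which nucleosomes come out first, and it would matter if we were estimating the composition of all nucleosomes, or attributing early release solely to open chromatin. Here, however, the quantity sought is the composition of whatever this dose releases, so the preference is already part of the true value. To distort the figure, the enzyme would have to destroy many AT-rich particles after freeing them. That can happen in a heavy digest, but a brief, light one leaves most cores intact. Ordinary library preparation and mapping should shift the average only slightly.

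The low-dose figure will therefore be a good estimate of the true GC content of the nucleosomes released at that dose.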